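**Recovering edited clones in related yeasts**

Counting integrated HIV DNA in T cells is meant to show how well a drug blocks integration. Cells expressing viral genes are probably outgrown, however, so untreated cultures lose copies while cultures given a drug that also silences the virus keep theirs. A late count can hide the inhibition.

Kanamycin is meant to maintain plasmids in the bacterium Rhodopseudomonas palustris. With some constructs, most cells in a growing culture apparently lack the plasmid, possibly because killing is slow, and expression is low. In both cases, growth seems to favour cells spared a burden.

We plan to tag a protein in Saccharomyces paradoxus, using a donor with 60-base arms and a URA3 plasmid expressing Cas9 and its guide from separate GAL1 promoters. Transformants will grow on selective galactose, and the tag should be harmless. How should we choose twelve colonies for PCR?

Nuclease expression and break repair are the burden here, and selection demands only the marker. In S. cerevisiae, paired GAL1 promoters can recombine, probably discarding editing machinery, and large colonies are poorly edited. Suspect the same in S. paradoxus, where taking the biggest could make a working guide look useless. Early sampling helps with T cells, but here it would miss the slow colonies.

1. Plate sparsely and wait for small colonies, allowing at least four to five days.
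2. Pick eight small, isolated colonies and four large ones, recording their sizes.
3. Genotype with primers outside the donor arms, and sequence clean positives.
4. If the small class is edited more often, pick small thereafter, even for harmless edits. Don't carry the rule over to single-GAL1 plasmids, where size is not known to predict editing.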